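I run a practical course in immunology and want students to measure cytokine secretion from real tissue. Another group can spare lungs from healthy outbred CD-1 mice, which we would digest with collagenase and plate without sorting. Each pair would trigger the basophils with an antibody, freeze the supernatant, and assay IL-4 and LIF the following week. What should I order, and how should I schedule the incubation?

Most people would buy the familiar basophil activator Ba13, against CD200R3, and incubate until the next day. In lung digests that can yield nothing above background, even though the receptor's gene is expressed. Order MAR-1, against FcεRIα, and use 1 µg/mL alongside isotype wells. Healthy lungs need no priming. Have students harvest after 3 hours, as spontaneous release is lower then and LIF is back at control levels by 24. Laboratories report inconsistent outcomes, and CD-1 mice may differ, so rehearse with both antibodies before term.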